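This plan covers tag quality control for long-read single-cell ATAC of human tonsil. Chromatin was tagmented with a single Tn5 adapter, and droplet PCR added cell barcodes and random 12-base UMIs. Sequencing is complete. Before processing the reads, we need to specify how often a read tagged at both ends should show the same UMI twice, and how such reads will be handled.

We expect roughly 80% to match, although that figure rests on one platform and we will measure ours. The chance estimate, 4^(−12), assumes independent ends. Here, complementary adapters probably let each strand fold back and copy its own barcode and UMI.

We will reverse-complement one tag, calculate the edit distance between UMIs, and accept matches below a cutoff that few pairs shuffled within cells pass. Matched reads will be kept as normal products, with their two copies correcting each other's sequencing errors. Unmatched and single-barcode reads will also be retained.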